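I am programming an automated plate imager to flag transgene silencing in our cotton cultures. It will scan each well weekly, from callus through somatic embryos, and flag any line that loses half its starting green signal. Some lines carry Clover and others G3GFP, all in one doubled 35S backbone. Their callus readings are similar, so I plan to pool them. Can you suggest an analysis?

Analyze the two proteins separately, or your rule may label ordinary G3GFP fading as silencing. Despite matching Clover in callus, G3GFP loses brightness in cotton embryos, where doubled 35S can still drive strong Clover signal at four months. Lock the camera settings, group wells by developmental stage, and subtract matching empty-vector wells. Then plot the G3GFP-to-Clover ratio using several independent lines. If it sinks with differentiation, suspect the variant first. If both proteins fade, examine promoter and tissue effects. Require PCR and a western blot before recording any line as silenced.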